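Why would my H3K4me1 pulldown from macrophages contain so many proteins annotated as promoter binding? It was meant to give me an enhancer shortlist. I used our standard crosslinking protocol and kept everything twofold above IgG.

Most likely you really are pulling down promoters. H3K4me1 flanks active promoters as well as marking enhancers, and crosslinking captures neighbouring nucleosomes and enhancer-promoter contacts. Twofold over IgG also mostly selects for being on chromatin, and many proteins annotated as promoter binding work at enhancers too.

I'd run H3K4me3 alongside H3K4me1 from the same chromatin, in triplicate, and rank proteins by their ratio after normalising to core histones. Use IgG only to remove background. PU.1 and C/EBPβ should lean towards H3K4me1 relative to TFIID subunits. Leave near ties unassigned and flag Polycomb subunits, which in embryonic stem cells, and possibly yours, spread around repressed promoters low in both marks.

First, check your fragment sizes and run qPCR on a few known enhancers and active start sites. If fragments are long, shear to 200 to 500 bp. If start sites still rival enhancers, test the antibody for H3K4me3 cross-reactivity. Meanwhile, published macrophage ChIP-seq can help prioritise your existing hits and check flagged ones.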